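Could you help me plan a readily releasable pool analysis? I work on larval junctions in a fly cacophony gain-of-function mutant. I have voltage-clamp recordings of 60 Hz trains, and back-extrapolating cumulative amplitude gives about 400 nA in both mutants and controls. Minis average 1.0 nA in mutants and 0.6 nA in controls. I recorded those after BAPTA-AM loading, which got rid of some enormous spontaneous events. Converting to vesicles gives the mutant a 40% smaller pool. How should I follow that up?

First remeasure your divisor, because it could explain the entire difference. Hyperexcitable terminals can retain inflated minis after BAPTA-AM, tetrodotoxin or calcium removal eliminates the giants. The likely cause is multivesicular release, and switching to medians won't fix it.

Use fresh preparations without blockers, at your original holding potential. Start near 0.14 mM calcium and adjust each genotype separately until about 80% of stimuli fail. The mutant may need 0.1 mM or less. Stimulate well above threshold, accept only responses at the expected latency, and collect about 100 successes. Take q from the first histogram peak above the failures, since averaging successes includes multiple releases.

Check that the peak stays put in still lower calcium. The mean response, counting failures as zero, divided by ln(trials/failures) should also approximate q. A larger value suggests nonindependent release.

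Now divide 400 nA by each genotype's q. If both peaks lie at 0.6 nA, both pools hold about 670 vesicles. The evidence for multivesicular minis is indirect, so don't assume that outcome. A peak persisting at 1.0 nA would support larger quanta and your smaller pool.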